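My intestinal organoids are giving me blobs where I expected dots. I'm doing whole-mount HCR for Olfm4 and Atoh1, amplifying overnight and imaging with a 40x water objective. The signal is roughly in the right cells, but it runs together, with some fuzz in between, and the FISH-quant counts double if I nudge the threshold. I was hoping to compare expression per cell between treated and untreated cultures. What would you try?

I'd shorten the amplification first. Overnight HCR grows large, bright polymers, which suit expression patterns but make neighboring transcripts hard to separate. Try 45, 60 and 90 minutes at room temperature with 60 nM of each hairpin, and take the shortest time that gives clear spots at the depth you need.

Before restaining, reimage an existing sample at lower laser power, comparing cells near the coverslip with deeper ones. That helps separate three other contributors.

- If blobs resolve at lower power or near the coverslip, the imaging is limiting. Avoid saturation and use an objective of NA 1.1 or higher, with the correction collar adjusted, a pinhole of 1 Airy unit, pixels around 100 nm and z-steps of 0.3 µm.
- If Atoh1 resolves but Olfm4 stays solid, the transcripts are probably too crowded. Olfm4 is very abundant in stem cells and may never be countable.
- If the fuzz extends outside cells or appears in a no-probe control, suspect residual Matrigel or trapped hairpins. Use cold cell recovery solution for 30 to 60 minutes before fixation and extend the final 5x SSCT washes. Mask out the lumen, where dead cells fluoresce.

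For the comparison, I'd expect to count Atoh1 spots and measure Olfm4 by background-subtracted intensity per cell. HCR intensity scales with transcript abundance, so it is a sound relative measure, and your overnight samples may already be usable this way if the images are unsaturated. A membrane stain such as E-cadherin makes segmentation much easier.

In FISH-quant, plot count against threshold and look for a plateau where the no-probe control gives almost nothing. If there isn't one, use intensity for that gene too.

Stain both conditions together, image at matched depths and settings, and use at least three independent cultures as your replicates. Report the fraction of positive cells as well as signal per positive cell, because treatment could change the mix of stem and secretory cells without changing expression within them.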